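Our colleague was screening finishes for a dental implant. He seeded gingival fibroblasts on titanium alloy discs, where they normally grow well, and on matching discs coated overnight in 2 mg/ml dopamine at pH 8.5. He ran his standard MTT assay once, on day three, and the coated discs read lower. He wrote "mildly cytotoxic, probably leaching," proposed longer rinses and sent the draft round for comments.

The reading does not establish either claim. On a metal that already supports cells, a substantial polydopamine layer can strengthen attachment while slowing division. An early measurement would probably have favored the coating, with the order reversing over 24–72 hours as fewer cells accumulated. This effect comes from touching the surface, so extra rinsing is unlikely to remove it, and a harmless extract would not exclude it.

He should repeat the assay at about 6, 24, 48 and 72 hours, expressing coated discs relative to bare discs at each time. The most useful addition is a DNA-based cell count on companion discs. Dividing blank-corrected signal by that count separates a smaller population from a less active one. Rising counts, unchanged activity per cell and reduced EdU labeling would support the wording "slower proliferation." Cell-free coated discs exposed to MTT and to its formazan product will reveal interference with the dye.

Not every laboratory sees this pattern, so he should confirm it on his own discs before rewriting the conclusion.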